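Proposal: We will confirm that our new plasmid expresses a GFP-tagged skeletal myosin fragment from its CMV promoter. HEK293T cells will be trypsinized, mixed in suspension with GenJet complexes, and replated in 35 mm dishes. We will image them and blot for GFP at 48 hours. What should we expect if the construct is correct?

Review: The cells must perform soon after rough handling, which can itself depress their function. In isolated chick retina, even a cut corner can start a wave that suppresses light responses, probably through minor injury.

That matters when the function required is sensitive to the handling. C2C12 myoblasts transfected this way form few, dim myotubes, possibly because stress hampers fusion, so they should be transfected attached, at about 95% confluence, and differentiated 3.5 hours later.

Your host, however, is HEK293T, which needn't fuse and is routinely transfected at plating. Expect green cells and a band of the predicted size. Go ahead with the suspension method as written.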